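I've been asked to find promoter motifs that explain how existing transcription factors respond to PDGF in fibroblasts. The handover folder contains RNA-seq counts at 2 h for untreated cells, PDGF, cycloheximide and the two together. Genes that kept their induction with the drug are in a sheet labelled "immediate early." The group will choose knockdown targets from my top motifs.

My motifs depend on that label, and 2 h cannot establish it. Genes needing new protein may lag and then recover, even with flat drug-only counts, sending us after the wrong factors. Evidence from other cells is limited, so I'll check ours by requesting all four conditions at 0.5 and 1 h. From each gene's first significant rise, I'll calculate the fraction of baseline-subtracted, linear-scale induction lost with cycloheximide. Genes consistently losing under 20% stay. Those losing 20–80% early become probable second phase, and larger losses also leave the set. Target selection waits until then.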